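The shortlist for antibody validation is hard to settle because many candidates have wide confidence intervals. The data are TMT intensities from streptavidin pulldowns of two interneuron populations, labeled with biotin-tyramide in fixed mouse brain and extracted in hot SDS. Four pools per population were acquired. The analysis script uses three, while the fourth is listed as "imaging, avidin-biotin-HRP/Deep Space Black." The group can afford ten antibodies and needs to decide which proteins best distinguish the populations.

Restore the imaging channels as replicates before ranking anything. Sections stained this way remain usable after hot SDS extraction, probably because avidin denatures and uncovers the covalently bound biotin. Using three pools instead of four widens a two-group 95% interval by roughly 30%, which can push good candidates off the list.

Next, confirm that the restored channels belong. Each should accompany its own population in principal component analysis and a clustered heatmap, with comparable total intensity before normalization. Within each population, calculate log2(stained/unstained) for every protein and compare it with the ratios between unstained pools. If stained channels shift consistently beyond that spread, fit abundance against population plus staining, or exclude them. Otherwise, refit with all eight as ordinary replicates.

Choose the ten proteins from the updated effects and intervals. Support for reusing stained tissue is limited to overall similarity, so make sure that no finalist depends on a stained channel alone. If the pools came from one mouse, validate in other animals.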